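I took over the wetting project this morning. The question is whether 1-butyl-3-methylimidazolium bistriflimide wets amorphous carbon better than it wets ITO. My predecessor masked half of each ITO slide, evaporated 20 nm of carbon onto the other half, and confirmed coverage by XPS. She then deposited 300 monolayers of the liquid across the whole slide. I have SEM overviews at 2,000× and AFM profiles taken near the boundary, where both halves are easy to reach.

A quick comparison could label droplets as being on carbon when they are really on uncovered ITO, probably understating how well carbon is wetted. This kind of liquid can displace or lift the coating, and I should expect openings by around 200 monolayers. We are well past that, and XPS before dosing says nothing about survival.

So my first job is to look again at 20,000–100,000×. In the gaps and pinholes I will search for ITO grain texture, pulled-back carbon, and very small droplets among the big ones. I will test suspicious spots for AFM steps of about 20 nm. Renewed indium signal would corroborate damage, but a blank result could just mean that liquid covers the oxide.

The boundary profiles have to go. Liquid can get under the carbon at its edge, and droplets on the neighboring ITO can be enlarged. I need separate bare slides as controls.

I will dose coated and bare slides together at 25, 50, 100, 150, and 200 monolayers, saving an undosed slide of each. With molar mass M, density ρ, and Avogadro's constant N_A, a monolayer is [M/(N_A ρ)]^(1/3), just under 0.8 nm here. Every coated slide gets the same inspection. The expected limit rests mainly on qualitative SEM, so I will let these images locate it.

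The comparison will use one shared dose below the first damage, probably 50–100 monolayers, well away from edges. I will measure roughness as well, since coating can increase it. If the liquid looks continuous at low doses and beads up later, the droplets may stand on a wetting layer, and I should not read them as weak attraction.

If the inherited slides prove damaged, I will record their values as apparent angles on an altered surface. There is no known correction that turns them into carbon values.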